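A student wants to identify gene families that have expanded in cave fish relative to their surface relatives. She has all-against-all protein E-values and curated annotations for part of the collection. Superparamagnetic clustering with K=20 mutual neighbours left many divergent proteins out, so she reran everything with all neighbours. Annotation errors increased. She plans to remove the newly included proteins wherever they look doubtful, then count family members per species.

Family counts like these come from a graph that joins two proteins when each ranks among the other's K closest matches. Changing K can alter connections throughout that graph.

**1. Will removing doubtful additions repair her counts?**

Probably not. Established families also received new edges, which can blur their boundaries. Most added errors may involve their original members, even when the additions are largely right. Two merged families could then resemble an expansion.

**2. How can she locate the damage?**

She should score shared, gained and lost proteins separately. The error change equals the change among shared proteins, plus errors among those gained, minus former errors among those lost. Evidence on the usual split is limited, so her own tally matters.

**3. Which clusters should she count?**

She should cluster at K=2 and freeze the leaves, meaning clusters that melt without splitting into subclusters of three or more. Each leaf's most central member then joins the unassigned proteins at K=6. After repeating at 20, 64 and all neighbours, while accuracy remains acceptable, she counts every protein under its earliest assignment.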